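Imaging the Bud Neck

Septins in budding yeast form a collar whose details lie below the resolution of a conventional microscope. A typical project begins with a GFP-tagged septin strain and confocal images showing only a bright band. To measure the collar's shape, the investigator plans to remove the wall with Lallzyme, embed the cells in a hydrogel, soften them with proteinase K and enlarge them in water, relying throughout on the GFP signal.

The two enzyme treatments should be planned as a single allowance of protein cleavage. Lallzyme contains a weak protease, and blocking it with PMSF looks like a sensible way to preserve GFP. When proteinase K is minimal, however, this impurity appears necessary for loosening the cell interior. Without it, cells may resist swelling or deform, making collar dimensions unreliable.

Digest the wall without inhibitors, and protect the fluorophore in two other ways. First, use no detergent beforehand, because permeabilization costs signal and makes the tag more vulnerable to Lallzyme. Second, after anchoring, add 0.05% fresh glutathione to the polymerizing gel to scavenge radicals. Then start with proteinase K at 3 U/ml, as measured by casein assay, for 30 minutes at 37°C.

This guidance has only qualitative support, from fission yeast, and needs validation in budding yeast. Find the lowest dose at which both cells and nuclei enlarge about fivefold, and repeat that titration whenever wall treatment changes. Harsher homogenization or antibody detection may make the inhibitor precaution unnecessary.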